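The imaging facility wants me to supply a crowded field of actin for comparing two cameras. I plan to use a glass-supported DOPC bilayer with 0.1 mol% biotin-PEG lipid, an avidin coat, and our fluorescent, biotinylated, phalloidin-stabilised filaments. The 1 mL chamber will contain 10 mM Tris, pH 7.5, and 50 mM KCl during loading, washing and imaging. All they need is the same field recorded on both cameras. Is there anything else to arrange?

With avidin, the thing I watch for is high salt. Biotinylated actin hardly binds to an avidin-coated bilayer at pH 7.5 when the KCl is 1 M, and a layer that has already formed is still sensitive to changes in salt. My chamber stays at 50 mM from the first addition to the last picture. That is the condition in which this surface gathers a dense layer within minutes, so neither concern applies.

What remains is ordinary handling. I'll dilute the 2 µM stock tenfold to keep tangles out of the picture, cut the end off a tip, and add about 200 µL. After ten minutes I'll add another portion, continuing until the field gets no fuller. Two to five rounds should do it, so an hour is enough for loading. Five to ten chamber volumes of the same buffer will clear away the free filaments.

I'll make the sample as planned and take it straight to the facility.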